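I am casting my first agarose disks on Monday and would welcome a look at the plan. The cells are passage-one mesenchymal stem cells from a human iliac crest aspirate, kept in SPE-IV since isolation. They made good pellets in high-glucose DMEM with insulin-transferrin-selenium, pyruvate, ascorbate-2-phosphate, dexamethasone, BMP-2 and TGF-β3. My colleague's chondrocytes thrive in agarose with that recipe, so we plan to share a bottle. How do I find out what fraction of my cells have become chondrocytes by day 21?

Your marrow cells were expanded without serum and are about to go from packed pellets to isolation in a gel they cannot attach to. Such cells can die by day 10 in ordinary pellet medium, although the mechanism is unsettled. Chondrocytes tolerate those conditions, so your colleague's success offers no reassurance.

Make your own bottle with 5% SPE-IV, which is 5 mL per 100 mL of finished medium, and use it for all 21 days. Nobody knows which component protects the cells, so do not count on albumin instead.

Cast 100 µL disks at 9 million cells/mL in 2% low-melting agarose. Replace the medium on each of the first three days, then every two to four days. Because the dose has little testing behind it, keep a few unsupplemented disks and compare live/dead staining in whole gels around day 10.

For your endpoint, digest with agarase, apply a fixable viability dye, then fix, permeabilize and stain for procollagen IIB. Report the positive share of live cells by flow cytometry, even if no matrix is visible yet.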